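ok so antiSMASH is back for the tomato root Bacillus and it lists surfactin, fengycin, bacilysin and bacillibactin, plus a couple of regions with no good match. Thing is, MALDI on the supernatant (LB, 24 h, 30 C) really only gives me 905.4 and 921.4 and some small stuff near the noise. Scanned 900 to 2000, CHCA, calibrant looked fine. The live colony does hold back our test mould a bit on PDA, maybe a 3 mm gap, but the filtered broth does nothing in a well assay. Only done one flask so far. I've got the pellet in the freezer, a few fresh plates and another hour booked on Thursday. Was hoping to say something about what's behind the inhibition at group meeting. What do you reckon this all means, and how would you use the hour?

My best bet is fengycin, made on PDA but scarce in your LB broth, though antiSMASH only shows what a strain might make. Your peaks probably represent the siderophore bacillibactin (sodium and potassium adducts, 905.24 and 921.22), though both run slightly high. It is common in Bacillus supernatants, so finding it says little about the inhibition. Iron competition or bacilysin, too small for your scan, could still contribute.

I'd use Thursday to look where the inhibition happens:

1. Set up PDA plates today with Bacillus plus mould and each alone, and a known fengycin producer if available. Keep your original plate if you have it.
2. Before the session, vortex a loopful of colony, and separately a few plugs from the gap, in 100 to 200 µL of 70% acetonitrile with 0.1% TFA. Do likewise for the pellet (some lipopeptide can stay on cells), control plates and plain agar. Spin and spot with CHCA, neat and diluted tenfold.
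3. Calibrate and scan 800 to 2000, gap first. Look for fengycin around 1435 to 1545, surfactin at 1030, 1044 and 1058, and protonated bacillibactin at 883.3.
4. Spend any remaining time on MS/MS. Fragments at 966 and 1080, or 994 and 1108, support fengycin.

If fengycin is absent, repeat the plate assay with 100 µM ferric chloride. A smaller gap points to iron competition.

For group meeting, say that the isolate inhibits modestly, one LB culture shows probable bacillibactin, and fengycin is the leading candidate, though not yet detected. Proving it would take an active purified fraction or a knockout.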